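A label can outlive the cell it was meant to track. Researchers who follow injected cells by PET scanning tag them with radioactive metal, but dying cells let it go, and it lodges in the skeleton. The scan then shows apparent colonists in bone, even where only the metal has moved.

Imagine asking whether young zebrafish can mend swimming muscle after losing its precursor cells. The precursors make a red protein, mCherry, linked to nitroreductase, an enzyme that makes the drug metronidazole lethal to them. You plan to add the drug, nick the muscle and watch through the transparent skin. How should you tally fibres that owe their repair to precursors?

This plan also follows a label after its owners die, when whatever absorbs the remains can impersonate them. The red protein corresponds to the metal, and torn fibres to bone. Counting everything red would exaggerate what the precursors achieved.

Existing fibres can in fact flush red soon after such a wound, probably by soaking up protein from the dead cells, without ever fusing with a precursor. PET researchers can clear stray metal with a drug, but here the established clue is time.

Photograph the same muscle in 3D before injury, hours later and daily for three days. Exclude and report fibres that start red or flush and fade. Tally only those gaining lasting colour from about one to two days, using fish spared the drug to set that window.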